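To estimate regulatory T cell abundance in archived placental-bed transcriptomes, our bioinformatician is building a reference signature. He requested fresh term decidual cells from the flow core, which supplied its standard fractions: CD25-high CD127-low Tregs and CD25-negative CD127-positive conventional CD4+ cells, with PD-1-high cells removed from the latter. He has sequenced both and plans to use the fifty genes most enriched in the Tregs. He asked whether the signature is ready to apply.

The reference needs rebuilding first, because its score could track T cell activation as much as Treg abundance. Both lineages raise PD-1 in decidua, and expression data suggest that PD-1-high cells without FOXP3 are conventional effectors. With those removed, genes common to activated cells can enter the top fifty. The Treg reference also omits the CD127-expressing Tregs found in this tissue.

Ask the core to display live CD4+ T cells on CD25 versus CD26. It should collect a CD25-high CD26-low Treg fraction and, separated by a gap, a broad CD25-low/intermediate fraction, with no CD127, PD-1 or TIGIT filters. Reserve CD25/CD127 gating for blood references.

This approach has limited support and has not worked equally well everywhere. Have the core compare the old and new gates on FOXP3/Helios-stained spare cells from several donors, measuring both purity and the proportion of double-positive cells recovered. Check the sorted fractions with that stain as well. Then derive the signature again, distrusting genes whose enrichment disappears against the broader comparator.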